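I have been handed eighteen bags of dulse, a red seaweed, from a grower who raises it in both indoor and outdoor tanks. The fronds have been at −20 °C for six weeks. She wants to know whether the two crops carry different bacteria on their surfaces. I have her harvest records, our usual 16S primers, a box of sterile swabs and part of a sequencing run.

My primers will copy chloroplast DNA too, so I need the bacteria off with the dulse cells intact. That argues against the swabs, since rubbing tears the surface. Washing should carry less host material, even after freezing, but buffer alone won't shift much biofilm.

I'll cover 3 g of trimmed frond with sterile phosphate-buffered saline containing 1% BFR Peroxyvir, a detergent–enzyme cleaner, and shake it for two hours at 25 °C and 180 rpm. Fifteen minutes at 300 × g will drop the debris. Then I'll pellet bacteria from the supernatant at 10,000 × g for 10 minutes at 4 °C.

Which kit? Bead-beating soil kits can bring more chloroplast DNA through, so I'll start with GeneJET Genomic. Were this kelp, I'd put inhibitor removal ahead of yield and try QIAamp Fast DNA Stool.

Washed red algae may still lose approaching half their reads to chloroplasts, so I'll provisionally double the depth. Evidence across species is thin. First I'll sequence three washed and three swabbed pieces, with reagent blanks.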